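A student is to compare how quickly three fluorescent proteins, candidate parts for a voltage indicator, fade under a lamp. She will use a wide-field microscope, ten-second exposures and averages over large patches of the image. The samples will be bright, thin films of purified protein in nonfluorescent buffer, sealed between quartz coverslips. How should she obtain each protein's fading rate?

Averaging a lamp-lit field invites the question of whose light is being averaged. If something besides the target glows and fades, its loss is attributed to the target. This may be why Archon1, stable in laser-lit single cells, gives brain-slice recordings that lose several percent within seconds.

That explanation requires a second emitter, however, and these samples contain only purified protein, with no tissue. The buffer and quartz contribute nothing appreciable, so the decline belongs to the protein.

The ordinary method is therefore correct. She should subtract a buffer blank, divide each trace by its initial value, and compare the fractions lost at a recorded illumination intensity, using several films per protein. The rates will describe those proteins in buffer under that lamp.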